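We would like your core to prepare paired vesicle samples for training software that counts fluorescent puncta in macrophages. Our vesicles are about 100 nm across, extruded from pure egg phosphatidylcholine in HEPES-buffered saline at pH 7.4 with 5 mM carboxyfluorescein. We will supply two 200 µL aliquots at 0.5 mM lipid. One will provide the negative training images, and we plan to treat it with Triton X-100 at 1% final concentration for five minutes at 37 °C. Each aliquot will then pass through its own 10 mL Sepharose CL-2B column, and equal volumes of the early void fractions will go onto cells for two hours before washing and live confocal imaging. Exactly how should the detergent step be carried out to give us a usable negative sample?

A usable negative must lack vesicle-derived puncta while leaving the macrophages otherwise normal. Surviving vesicles would spoil the first requirement, and detergent carryover could spoil the second while still producing reassuringly dark images.

Incomplete lysis is unlikely. Triton X-100 at 1% is about 10 g/L ÷ 625 g/mol = 16 mM, giving 16 ÷ 0.5 = 32 detergent molecules per lipid. Egg phosphatidylcholine is fluid at 37 °C, and there is no cholesterol to resist solubilization, so five minutes is ample.

Released carboxyfluorescein could be pinocytosed and form puncta of its own, but it elutes near the total column volume, far behind the void. The load is only 0.2 ÷ 10 = 2% of the bed, which favours clean separation.

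Triton micelles could pass into the void of a small-pore desalting resin. Sepharose CL-2B, however, readily admits particles of roughly 10 nm, so both micelles and detergent monomers should elute well after the early void. Separate columns also prevent residual Triton from damaging the positive sample.

Vesicles might re-form as the mixed micelles lose detergent on the column. That lipid would already have fallen behind the void front, however, and any new vesicles would trap very little of the diluted dye. With no membrane label present, they should be effectively invisible.

The negative will consequently contain little lipid as well as little dye. That suits software meant to count fluorescent puncta, since the images will retain the cellular autofluorescence it must learn to ignore.

The detergent step should therefore proceed as planned. Add 22 µL of 10% Triton X-100 in the same saline to the 200 µL aliquot, giving 10 × 22 ÷ 222 ≈ 1%, and add 22 µL of saline to its partner. Mix thoroughly without foaming, hold both at 37 °C for five minutes in the dark, then load the columns and collect matching early void fractions. Healthy cells showing only background fluorescence are expected with high confidence, and no additional detergent removal is needed.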